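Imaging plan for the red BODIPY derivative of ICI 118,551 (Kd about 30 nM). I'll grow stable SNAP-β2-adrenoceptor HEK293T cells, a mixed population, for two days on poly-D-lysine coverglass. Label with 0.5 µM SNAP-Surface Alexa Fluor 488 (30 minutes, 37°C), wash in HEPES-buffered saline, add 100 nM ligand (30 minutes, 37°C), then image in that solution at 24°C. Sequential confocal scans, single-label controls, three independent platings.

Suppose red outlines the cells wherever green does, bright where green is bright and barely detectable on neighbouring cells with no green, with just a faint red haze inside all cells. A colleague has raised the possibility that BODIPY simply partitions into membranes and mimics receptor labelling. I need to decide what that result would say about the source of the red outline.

That result would say the red outline is ligand bound to cell-surface β2-adrenoceptors, with membrane partitioning contributing little.

BODIPY conjugates are lipophilic, so partitioning is reasonable to consider. To explain the outline, though, it would have to label plasma membranes regardless of receptor expression. The mixed population tests this directly. Neighbouring cells without green have essentially the same membranes, sit in the same 100 nM ligand and are imaged with the same settings, yet they show barely any outline. Their signal sets an upper limit on surface partitioning plus binding to the few endogenous receptors. Partitioning also gives no reason for red brightness to follow green brightness from cell to cell.

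Receptor binding predicts exactly that relationship. With a Kd of about 30 nM, 100 nM ligand should occupy roughly three quarters of the receptors, and imaging without washing it out maintains occupancy. The SNAP dye is cell-impermeant, so green reports receptors that were at the surface during labelling. Sequential scans and single-label controls cover the possibility of green leaking into the red channel.

The faint internal haze appears in all cells, whatever their expression, and is what modest nonspecific uptake of a lipophilic ligand should look like. The colleague's mechanism probably accounts for that haze, while the outline can be reported as receptor labelling.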